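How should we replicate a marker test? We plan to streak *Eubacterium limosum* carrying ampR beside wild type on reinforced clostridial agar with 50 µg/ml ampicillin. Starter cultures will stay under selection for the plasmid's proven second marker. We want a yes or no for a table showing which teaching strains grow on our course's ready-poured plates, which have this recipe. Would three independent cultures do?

**Best answer:** Plasmid loss is the obvious concern, but your second marker keeps the starters covered.

You are testing a gene with one drug on one medium. That misleads when failure is extended to conditions nobody tried. In this species, ampR can fail on ampicillin agar yet work in broth, or on carbenicillin agar at about 15–25 µg/ml, so rejecting the gene would require those tests.

Your table, however, asks only about the very plates you're testing. Protection elsewhere couldn't change the entry. Go ahead with three cultures per strain, streak the pairs on separate halves of each plate, and include the usual drug-free plate. Incubate them together and record growth or no growth under that recipe's heading.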